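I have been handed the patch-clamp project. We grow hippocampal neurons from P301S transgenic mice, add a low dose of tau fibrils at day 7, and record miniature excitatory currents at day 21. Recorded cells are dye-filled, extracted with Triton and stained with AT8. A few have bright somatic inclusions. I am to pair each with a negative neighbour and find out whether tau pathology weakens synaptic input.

A quick pairing could report no effect simply because both cells are impaired. Triton can remove widespread, seed-induced diffuse and punctate AT8 signal. If a fraction f of my controls is equally impaired, I measure (1 − f) times the true effect, so half affected means half lost.

Above all, then, I need to compare those neighbours with unseeded P301S neurons. I will record seeded and unseeded wild-type cultures too.

Evidence for this staining pattern is thin and labs' results are mixed, so I will pilot it: 4% paraformaldehyde without detergent, then permeabilisation, AT8 and MAP2, with identical imaging throughout.

Does seeding raise the signal? If so, I will stain recorded coverslips that way and extract only sisters. Starting with cutoffs at the unseeded 95th to 99th percentiles, I will score somata and neurites blind, calling cells inclusion-bearing, early-pathology or apparently unaffected.

If AT8 is high regardless, I will drop the early class and score inclusions by MC1, pFTAA or extraction. Either way, weak currents in neighbours could mean undetected pathology or network effects.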